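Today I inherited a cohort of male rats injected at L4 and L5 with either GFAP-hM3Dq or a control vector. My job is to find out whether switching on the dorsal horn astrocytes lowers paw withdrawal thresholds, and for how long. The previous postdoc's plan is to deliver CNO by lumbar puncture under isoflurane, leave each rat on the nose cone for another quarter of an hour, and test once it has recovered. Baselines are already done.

The quarter of an hour asleep worries me most. Touch and movement input during early astrocyte Gq activation appears to determine whether nociceptive synapses strengthen or weaken. Without it, I could lose the hypersensitivity altogether, even though the rats are alert at testing. Anesthetizing the controls equally would not bring it back.

First, I will habituate the rats, give 3 mg/kg CNO intraperitoneally while they are awake, and let them move immediately. I will standardize handling and record activity for at least fifteen minutes. If spinal delivery is essential, I will implant catheters days ahead and pilot awake infusion. Intrathecal dosing and very brief anesthesia are untested here, so a quicker puncture remains a risk.

Second, if we keep an anesthetized group, I will run it beside the awake group by the same route, using a preimplanted cannula to minimize touch. Control-vector rats will get CNO in both conditions. I expect the anesthetized group to stay near baseline at the first test and on later days. Weaker synapses alone do not justify predicting analgesia.

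Third, I will test at about 1.5, 4.5, 24 and 48 hours. For each dosing condition, I will calculate the mean change from baseline in hM3Dq rats minus the mean change in controls, then compare those two differences. Pilot variability will set my group sizes. After awake dosing, I expect lower mechanical thresholds that recover in roughly two days, probably without a change in heat sensitivity.

Fourth, before believing a null result, I will verify receptor expression and hypersensitivity in the awake group. In separate rats, c-Fos at 90 minutes could add support, since anesthetized dosing should label more Pax2-positive inhibitory neurons and fewer presumed excitatory ones.

The sensory explanation comes mainly from recordings, and my behavioral comparison cannot separate lost input from the anesthetic's own action. I will not assume it extends to females or chronic pain.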